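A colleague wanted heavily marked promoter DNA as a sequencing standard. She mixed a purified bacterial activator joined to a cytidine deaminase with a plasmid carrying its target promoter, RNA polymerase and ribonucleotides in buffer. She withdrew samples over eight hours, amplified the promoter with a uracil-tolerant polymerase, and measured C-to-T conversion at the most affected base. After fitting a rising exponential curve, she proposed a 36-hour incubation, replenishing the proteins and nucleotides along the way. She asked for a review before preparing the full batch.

Her approach is sound. Longer exposure becomes a concern when such a fusion is expressed in growing bacteria. There the edited fraction can crest at around a day and then sink, probably because cells burdened with mutations leave fewer descendants. Her reaction contains purified components in buffer. Nothing replicates, so unedited plasmids cannot outgrow edited ones, and no repair enzymes are present to remove the uracils. Conversion should rise or level off, and the ordinary kinetic treatment applies.

She should finish the job as follows.

1. Subtract the apparent conversion in a reaction without the fusion, which accounts for background damage and sequencing error.
2. Fit f(t) = A × (1 − exp(−kt)), where f is the converted fraction, A is the plateau and k is the rate constant. If the samples show no curvature, A and k cannot be estimated separately, and she should add a later sample.
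3. Choose a desired fraction F below A, and calculate the incubation time as t = −ln(1 − F/A)/k. Reaching 90% of the plateau takes about 2.3/k, and reaching 95% takes about 3/k. Her 36 hours is sufficient if it meets or exceeds the calculated time.
4. Scale up at the same temperature and concentrations, replenishing as planned. Transcription needs to continue because it exposes the single-stranded DNA on which the deaminase acts.
5. Stop the reaction, purify the plasmid and measure conversion with the same uracil-tolerant polymerase. Label the standard with this measured value.

If the proteins lose activity, the batch may fall short of the forecast, but the conversion already achieved will remain. Fresh enzyme and more time would then be a reasonable remedy. She has no need to search for an early harvest window and can go ahead with the long incubation.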